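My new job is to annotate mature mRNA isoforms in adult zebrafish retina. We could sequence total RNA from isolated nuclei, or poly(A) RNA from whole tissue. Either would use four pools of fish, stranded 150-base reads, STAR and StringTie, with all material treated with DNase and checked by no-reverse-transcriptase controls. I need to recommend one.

Genomic DNA is what people usually fear in nuclear preparations, but the digestion and controls address that.

I'm more interested in how many reads will come from sequences with near-duplicates close by. Software that seeks the best score has no knowledge of a read's origin. If editing, polymorphism or a sequencing error spoils the true match, splitting the read across two copies may win, leaving an apparent intron.

Nuclear RNA is heavy with introns, and zebrafish has abundant transposons. I suspect that route would add more fictitious isoforms to our annotation. In human brain, intron-rich libraries have five to eight times the suspect share of spliced alignments that poly(A) libraries have, though I can't assume that ratio in fish.

I'll recommend whole-tissue poly(A) RNA, and still check for STAR's habit of joining adjacent repeats. Motif, overhang and agreement among pools can't rule it out. Before StringTie, I'll run EASTR on each pool and on the guide annotation, testing similarity between splice-site flanks and their copy number in the genome. The flagged fraction will indicate the size of our problem. I'll remove those alignments, compare assemblies before and after, and examine any tandem genes that lose transcripts.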